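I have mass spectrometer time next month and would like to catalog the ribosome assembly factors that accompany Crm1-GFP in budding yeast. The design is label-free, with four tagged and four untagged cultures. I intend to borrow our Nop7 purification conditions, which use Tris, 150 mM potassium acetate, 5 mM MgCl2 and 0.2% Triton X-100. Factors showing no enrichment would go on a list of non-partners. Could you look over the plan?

Hold off on that list. Conditions that suit Nop7 can leave Crm1 without detectable pre-ribosomal protein or RNA. In phosphate/NP-40, Crm1-GFP retrieves 35S, 27S and 20S pre-rRNAs with no Ran supplement. One hunch is that Ran-GTP lasts better there, though I could also believe that something in your mix just knocks Crm1 loose.

First, divide one tagged and one untagged extract between your buffer and the one I'd try first: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Add RNase inhibitor, bind to anti-GFP beads for two hours at 4°C, and wash four times.

Next, blot a fifth for Crm1 and probe the remainder for its known cargoes, 20S and 27S, comparing at similar bait yield. Without them, an absent factor means nothing.

Keep your conditions if both appear. If only phosphate enriches them, lyse the eight cultures directly in it with 0.5% NP-40, dilute to 0.2% before binding, and submit those purifications.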